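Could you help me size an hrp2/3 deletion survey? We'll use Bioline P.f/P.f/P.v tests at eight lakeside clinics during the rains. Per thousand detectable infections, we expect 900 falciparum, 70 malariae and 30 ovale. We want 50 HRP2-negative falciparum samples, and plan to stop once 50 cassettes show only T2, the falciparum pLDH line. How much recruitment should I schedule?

Your stopping rule lets one marker define a population, and any other population carrying that marker will fill the quota too. Chromatin researchers meet this when they map the silencing complex HUSH through its subunit MPP8. That protein also binds the genome without HUSH, so its signal can rise where the complex is lost.

Your other carriers are malariae and ovale, which can give T2 alone in most infections. Suppose 2% of your falciparum gives that pattern. Per thousand infections, you would have 18 such cases beside roughly 85 from the other species. Stopping at 50 cassettes could leave you nine useful samples.

Code T2 alone as "malaria positive, species unresolved", never as provisional falciparum. Take a dried blood spot, treat promptly with cover for falciparum, and run PCR for falciparum, vivax, malariae and ovale. Only confirmed falciparum should count towards your 50 or go for deletion testing. At the assumed 2%, schedule about 2,800 infections. Reports of this cross-reaction are mixed, so tabulate line patterns against PCR in your first batches and revise the schedule from those rates.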